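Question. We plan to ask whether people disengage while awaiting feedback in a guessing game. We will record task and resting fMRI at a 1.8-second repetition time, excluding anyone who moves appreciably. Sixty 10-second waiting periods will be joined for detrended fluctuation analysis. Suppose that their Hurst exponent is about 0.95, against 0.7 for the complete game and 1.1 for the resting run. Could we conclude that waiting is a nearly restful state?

Model answer. Head motion is the obvious objection, but people who move appreciably are excluded. More important is that one of the three numbers comes from an assembled series, while the other two come from continuous ones. A statistic that describes how a signal unfolds can respond to rearrangement as well as to the process being studied. Cutting may disturb a repeating rhythm, and it narrows the usable timescales, although neither explanation is established.

Here the rhythm is the sequence of guesses, and the rearranged series is the wait. For task BOLD the shift is usually upward, so fully attentive players could give these very numbers and be described as disengaged.

The conclusion does not follow. Joining brief, phase-locked segments generally raises the exponent above the intact task value, to near that of segmented rest. Cut the resting run into 10-second pieces, shuffle them, and join sixty to match the waiting series. Build an equally long series from another phase of the game. Fit all three over small scales where every log-log plot is straight, and compare them region by region. Only differences among these matched series should be interpreted as differences between states.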